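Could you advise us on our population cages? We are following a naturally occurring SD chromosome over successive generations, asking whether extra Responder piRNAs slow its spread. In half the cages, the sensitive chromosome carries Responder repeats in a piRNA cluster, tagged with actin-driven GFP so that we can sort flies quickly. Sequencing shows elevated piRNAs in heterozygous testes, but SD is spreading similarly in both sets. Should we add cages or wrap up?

Wrapping up now could label the RNAs irrelevant when your tag is hiding their effect. A strong promoter inside a cluster may change how transcripts are produced or routed, giving RNAs that appear in libraries but do nothing. Extra cages would repeat that flaw. The evidence is limited to one construct and location, so test it directly.

1. Remove GFP first, as this matters most. If it is floxed, introduce Cre, collect GFP-negative chromosomes and eliminate Cre by crossing. If not, edit it out or rebuild. Confirm by PCR that the repeats remain and the tag is absent, and track the allele by PCR thereafter.

2. Put parental, tagged and untagged chromosomes into the same background. Sequence testis small RNAs from each experimental genotype. Examine the host cluster, since insertion can reduce its output, and add an untagged empty insertion to control for that.

3. Before restarting cages, cross at least ten males per genotype individually. Cage frequencies mix drive with fitness, so compute D/(D + wN). Here D and N are each male's SD and non-SD progeny, and w is the SD to non-SD ratio from heterozygous females, in which sperm killing cannot operate.

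4. Increase the RNAs from the native Responder array as a second route. You can try Kipferl knockout, but count it only after replicated small RNA sequencing shows a rise in testes of the genotype you assay. Ovary data and RT-qPCR cannot establish that. Because other repeats respond too, it cannot carry the conclusion alone.

5. Include several SD haplotypes, checking whether each depletes these RNAs against a non-driving control with equal repeat copy number. One that does not deplete them may not respond.

If suppression emerges only without GFP and the native route agrees, masking is the likely explanation. Found new cages with the untagged allele. If that allele raises the RNAs without effect, limit your negative claim to the dose and haplotypes tested.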